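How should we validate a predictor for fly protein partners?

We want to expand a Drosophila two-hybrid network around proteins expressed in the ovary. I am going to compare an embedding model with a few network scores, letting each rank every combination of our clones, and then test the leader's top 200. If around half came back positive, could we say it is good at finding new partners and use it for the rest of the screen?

That depends on what the 200 are, so count how many pair a protein with itself. On a human two-hybrid map, a predictor can do very well in cross-validation and at the bench while offering almost exclusively homodimers. Those confirmations say nothing about finding partners. I wouldn't assume the same of fly data, but the check takes minutes. Most network-based predictors tend to ignore self-pairs, but count for every model anyway.

If all the lists have few, your top-list precision needs little adjustment. Otherwise, strip self-pairs and training pairs from the candidates, and strip self-interactions from the held-out positives. Refill each top 200, then recalculate precision and the area under the precision-recall curve. Judge the homodimer predictions in a separate comparison.

At the bench, include positive and random reference pairs, and give positives/(positives + negatives) separately for self-pairs and other pairs, with counts and confidence intervals. Keep autoactivators and failed tests out of those fractions and list them.

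Pick your 200 from the ranking without self-pairs, and rest the partner claim on those results alone.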